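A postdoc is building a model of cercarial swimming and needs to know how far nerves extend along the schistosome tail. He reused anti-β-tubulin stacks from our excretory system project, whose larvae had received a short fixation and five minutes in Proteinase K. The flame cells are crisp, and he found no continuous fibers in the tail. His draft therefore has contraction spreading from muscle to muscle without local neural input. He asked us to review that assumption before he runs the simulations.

The draft would model an innervated tail as having no nerves. Cercariae have two tail cords, and these stacks cannot be trusted to show them. As little as 5 minutes in 2 µg/mL Proteinase K often wipes out neural tubulin labeling while flame cells remain intense, so apparently excellent images can conceal the missing anatomy.

He should postpone the simulations and stain new larvae with the monoclonal raised against Drosophila synapsin. They need 2 hours in 4% formaldehyde, a rinse, and 20 minutes in 1% SDS in PBS. Above all, he must omit the protease, which also damages synapsin staining, probably by destroying the epitope. After rinsing and blocking, he should apply primary and fluorescent secondary overnight at 4 °C each, washing for over 2 hours between them.

He should measure cord extent only in specimens with a clear cephalic neuropil and head commissures, and build the model from those tracings. Protease losses are known only qualitatively, so no correction factor can rescue the old stacks. Staining undigested larvae for tubulin would help reveal what they missed.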